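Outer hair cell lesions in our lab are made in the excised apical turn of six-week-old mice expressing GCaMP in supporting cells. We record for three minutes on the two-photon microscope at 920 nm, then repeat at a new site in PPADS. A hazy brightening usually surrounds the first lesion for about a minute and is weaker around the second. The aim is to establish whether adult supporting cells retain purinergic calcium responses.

1. Repeat the experiment in GCaMP-negative littermates with identical lesions, locations and imaging settings. Injured epithelium alone can produce minute-long, PPADS-sensitive brightening, so timing and blockade cannot establish calcium.

2. Use several animals, because this signal is intermittent and its size is poorly documented.

3. Compare background-subtracted fluorescence increases over the 30-second pre-lesion baseline. Ratios alone mislead when baselines are dim.

4. Report purinergic calcium signalling only if brightening follows expressing cells, and both the response and its reduction by PPADS clearly exceed those in negative littermates. Otherwise, report a PPADS-sensitive fluorescence increase.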